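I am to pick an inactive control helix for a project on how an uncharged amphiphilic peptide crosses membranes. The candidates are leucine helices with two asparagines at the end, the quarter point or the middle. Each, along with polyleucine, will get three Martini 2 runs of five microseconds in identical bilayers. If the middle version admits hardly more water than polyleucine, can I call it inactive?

Sampling is the obvious worry, but replicated runs of that length should be ample for a mean water count. What bothers me is declaring something inert because one consequence is missing. If that consequence takes more than the activity does, active things pass as blanks. T cells can recognise normal cells and release granules while making almost no TNFα, probably because the cytokine needs stronger stimulation.

Water would be my cytokine. I could choose a good helper as my control, and then underestimate every design compared with it. Reports from different groups disagree, so I need to find out for these helices.

The particular danger is that polar residues at the midplane can assist crossing by clearing out lipid tails, with no water following. Dryness therefore cannot establish inactivity. I will also count tail beads within 0.5 nm of the bilayer centre and 2.0 nm laterally of each helix. A deficit against polyleucine that exceeds replica error, even by a little, makes a candidate suspect. Before calling any survivor inactive, I will check that its crossing barrier matches that of polyleucine.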